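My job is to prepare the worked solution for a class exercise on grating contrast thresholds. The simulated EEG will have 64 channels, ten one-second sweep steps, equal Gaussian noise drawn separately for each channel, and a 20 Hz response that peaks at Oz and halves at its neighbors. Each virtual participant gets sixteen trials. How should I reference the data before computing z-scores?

A compact peak in a sensor array makes me think of subtracting its surroundings. Adjacent sensors often carry the same background, and cancelling it can be worth losing some signal. In real recordings, this is why a small occipital reference can beat the whole-head average.

But is there anything to cancel? Each channel gets its own random draw, so the neighbors carry none of the noise at Oz. Taking Oz minus the mean of four neighbors would halve the response and add a quarter to the noise variance. Subtracting the mean of all 64 channels costs little signal and barely changes the noise.

I'll use the ordinary whole-head average, average the trials at each step, and score the 20 Hz amplitude against nearby frequency bins.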